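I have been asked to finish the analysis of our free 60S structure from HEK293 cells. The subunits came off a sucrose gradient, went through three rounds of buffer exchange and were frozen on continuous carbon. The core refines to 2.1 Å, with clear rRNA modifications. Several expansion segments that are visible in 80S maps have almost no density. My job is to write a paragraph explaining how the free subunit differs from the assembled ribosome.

I could write that these segments need the 40S to become ordered, but those exchanges removed nearly all the sucrose. Free subunits can lose peripheral order under such conditions, and neither the carbon nor the sharp core rules that out. The paragraph has to wait for a preparation that retains sucrose.

I will dilute fresh fractions sixfold to 12% sucrose and 90–100 mM KCl, working out each diluent concentration as (6 × target − pool)/5. After ultrafiltration to about 2 µM, a tenfold dilution just before plunging will leave 1.2% sucrose. Meanwhile, I can check whether the absent segments lie on one side, as contact with an interface might predict.

Then I will reconstruct both datasets from the same number of particles and filter both to about 6 Å. Anything that reappears was probably lost through handling. Anything still weak may really move, as expansion segments and the L1 stalk do. Support for 1.2% as the best level is slight, so I will also screen nearby concentrations.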